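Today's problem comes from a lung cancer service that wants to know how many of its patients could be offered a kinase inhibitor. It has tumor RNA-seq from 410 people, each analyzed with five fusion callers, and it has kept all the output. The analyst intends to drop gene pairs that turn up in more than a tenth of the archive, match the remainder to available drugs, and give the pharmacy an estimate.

That estimate depends on what "turn up" means. If any caller's report counts, your most error-prone program effectively writes the table. Should it falsely report a druggable pair in many patients, you will delete that pair from the true carriers too.

So ask about agreement first. Standardize gene names, match pairs in either order, and remember who called what. With five callers, try two or three votes, tuned on confirmed cases. Now count the patients who reach that threshold within one sample and divide by 410. Apply the 10% cutoff to this number, provided your commonest driver sits well below it.

Compute each program's frequency as well. When just one sees a pair everywhere, discount its vote and examine the other evidence.

Then drop likely read-throughs, meaning same-strand neighbors under 200 kb apart, and demand four reads from some caller. Known pathogenic pairs bypass the filters with two votes and go to review with one.

This way of counting has had little validation. Before giving the pharmacy a number, check that confirmed carriers survive with the bypass off and their own records excluded from the table.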